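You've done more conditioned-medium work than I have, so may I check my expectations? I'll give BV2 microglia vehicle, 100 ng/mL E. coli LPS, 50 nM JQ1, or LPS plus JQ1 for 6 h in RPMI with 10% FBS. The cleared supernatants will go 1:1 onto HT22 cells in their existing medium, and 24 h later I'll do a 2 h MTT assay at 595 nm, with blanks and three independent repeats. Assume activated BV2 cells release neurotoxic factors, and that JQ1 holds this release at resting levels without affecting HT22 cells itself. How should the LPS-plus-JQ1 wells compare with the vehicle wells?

Let's imagine that the LPS-plus-JQ1 wells mislead us even though the blanks, vehicle and JQ1-only wells all look fine. Working backwards, we need something that those wells never see, and the obvious candidate is LPS itself. Clearing the supernatant removes cells but leaves LPS, so after the 1:1 transfer our HT22 cells receive up to 50 ng/mL. If that harmed them directly, the combination wells would stay low even with microglial release fully suppressed, and we would wrongly conclude that JQ1 had only partly worked.

How likely is that? We would need 50 ng/mL to cut the MTT signal appreciably within 24 h. HT22 cells respond weakly to LPS compared with microglia, and direct toxicity generally takes concentrations in the microgram per millilitre range. We are roughly twentyfold or more below that, so I'd expect little effect. LPS in cell-free medium, incubated and transferred in the same way, would confirm this, but our prediction doesn't hinge on it. JQ1 also carries over, at up to 25 nM, but we have assumed that it leaves HT22 cells alone, and the JQ1-only arm checks that.

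We could also ask whether activated BV2 cells exhaust or acidify the medium, since MTT reports metabolism as well as cell number. That would require substantial depletion in only 6 h, and half of the final volume is the HT22 cells' own medium. At ordinary densities the difference should be small, and the change to a partly RPMI mixture is shared by every group.

So we should expect the LPS-plus-JQ1 wells to read about the same as the vehicle wells, near 100% after blank subtraction and normalisation. JQ1 alone should sit there too, while medium from BV2 cells given only LPS should lower the signal. That drop is what makes the return to vehicle level interpretable as protection.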